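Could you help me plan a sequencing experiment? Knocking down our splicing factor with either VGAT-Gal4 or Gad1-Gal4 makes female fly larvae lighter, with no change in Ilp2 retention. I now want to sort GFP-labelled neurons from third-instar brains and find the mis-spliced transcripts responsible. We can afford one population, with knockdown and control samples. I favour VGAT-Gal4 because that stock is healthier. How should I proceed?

Hold off sorting until you have tested the insulin-producing cells (IPCs). The usual VGAT-Gal4 line labels these growth regulators, whereas Gad1-Gal4 does not, and the two larval patterns are different and only partly GABA-positive. Your matching phenotypes could have separate origins. If the fourteen IPCs are responsible, other sorted cells would swamp their transcripts. Normal Ilp2 retention does not clear them, as they appear to have other ways of affecting size.

1. Stain both GFP patterns for Ilp2 and GABA when the weights first diverge.
2. Run Ilp2-Gal4 knockdown beside your existing crosses, keeping the sexes separate.
3. Compare VGAT-Gal4 knockdown with matched controls, with and without Ilp2-LexA plus LexAop-Gal80 to protect IPCs.
4. Confirm that IPCs lose GFP. Protection can be incomplete in roughly a fifth of larvae and is not established for this driver.

If weight recovers fully, sort IPCs. If it does not recover, sort the remaining VGAT-Gal4 cells. Partial recovery despite good protection suggests several sites, so choose one. Gad1-Gal4 cells remain a separate option, but name that dataset after the driver.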